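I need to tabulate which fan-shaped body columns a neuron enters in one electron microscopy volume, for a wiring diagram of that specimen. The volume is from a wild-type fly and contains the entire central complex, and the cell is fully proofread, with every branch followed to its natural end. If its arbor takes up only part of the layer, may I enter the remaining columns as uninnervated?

You may. A partial arbor calls for independent confirmation when it is known only from one driver line, since all the labeled examples could share shortening or incomplete filling. Your cell is completely traced in a wild-type animal, so no driver or reporter stands between you and its shape. Your question also concerns only that brain. Overlay the reconstruction on the column boundaries, record the branches and synapses in each column, and enter zero where there are none. Build the specimen's wiring diagram with the coverage you measure.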